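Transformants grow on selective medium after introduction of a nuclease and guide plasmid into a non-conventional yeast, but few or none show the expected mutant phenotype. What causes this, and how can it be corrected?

Most often the cells have the plasmid but the target isn't being cut efficiently, since selection only demonstrates the marker. Sequence the target in 10 to 20 colonies, and run a proven guide against a visible marker such as ADE2 in parallel.

If the control works and the target is unchanged, suspect the guide. Sequence the plasmid, check the PAM and target in your own strain, and try three new guides. If the control also fails, suspect expression or nuclear import, because Saccharomyces parts often transfer poorly. Use a strong host promoter, a nuclease coding sequence and nuclear localization signal that work together in your host, and a native Pol III or ribozyme-flanked guide cassette. In Komagataella phaffii, for example, the SV40 signal serves Cas9 well but usually gives few mutants with human-codon MAD7, so replace it with the host's Set7 signal. Different codon optimizations can edit very differently, so copy a validated pairing exactly or compare a few with your control guide. In CTG-clade yeasts, recode the CUG codons.

Mixed sequencing traces suggest late editing or an unedited second allele. Grow for another one or two days under selection, then restreak and retest. Clean edits without a phenotype suggest in-frame changes, a redundant gene or an unsuitable assay, so delete the whole coding region and check for other copies. Few survivors, all wild type or in frame, suggest an essential gene that is better knocked down.

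If you supplied a donor, end joining may be outcompeting it. Use arms of 500 to 1,000 bases, make sure the edit destroys the target site, and consider a ku70 strain. A donor carrying a selectable marker is the dependable fallback.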